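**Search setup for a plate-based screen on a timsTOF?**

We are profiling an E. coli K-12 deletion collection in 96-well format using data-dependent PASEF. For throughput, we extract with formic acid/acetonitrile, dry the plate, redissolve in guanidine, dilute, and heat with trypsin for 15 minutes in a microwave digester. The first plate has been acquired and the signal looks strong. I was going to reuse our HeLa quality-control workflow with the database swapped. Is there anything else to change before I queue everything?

**Best answer**

Yes, raise the missed-cleavage allowance to five. Your HeLa workflow probably permits two, which suits a thorough digest. Your wells may hold mainly long peptides that trypsin only partly processed, whichever instrument measures them. The engine cannot match a sequence it never generates, so you could lose more than half of your attainable peptides while the reported digestion statistics look respectable.

Work through these steps before queuing the plate.

1. Export m/z and charge for all precursors that received MS/MS, whether or not they matched. Convert them with M = z × (m/z − 1.0073) and plot the distribution. Your HeLa standard should fall largely under 3,000 Da, so a much heavier distribution in your wells suggests unfinished digestion. High charge is another clue, but do not be reassured by a mean around 3+.
2. Along with the five missed cleavages, set the maximum mass to roughly 6,000 Da. Lift the length and charge caps to span your data, or they will discard the same peptides.
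3. Pick a few typical wells and run them at two, three, four and five, keeping 1% FDR and everything else constant. Keep going if the curve has not flattened. Use the lowest value close to the plateau for every plate prepared this way. Stopping at three to save computing time can cost about a third of the peptides.
4. Make sure the newcomers really have more uncut lysine or arginine sites and score comfortably above decoys. Look at some isotope patterns too, as charge calls become less dependable at high mass.
5. If the improvement is big, revisit the bench protocol for future screens. Digesting for 60 minutes at 50°C is an untested option, and a cleavable surfactant may help without removing the need for a high limit.

Expect roughly two to three times as many peptides, though not necessarily as many extra proteins. That estimate has not been established across instruments or search engines, so trust your own curve from step 3.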